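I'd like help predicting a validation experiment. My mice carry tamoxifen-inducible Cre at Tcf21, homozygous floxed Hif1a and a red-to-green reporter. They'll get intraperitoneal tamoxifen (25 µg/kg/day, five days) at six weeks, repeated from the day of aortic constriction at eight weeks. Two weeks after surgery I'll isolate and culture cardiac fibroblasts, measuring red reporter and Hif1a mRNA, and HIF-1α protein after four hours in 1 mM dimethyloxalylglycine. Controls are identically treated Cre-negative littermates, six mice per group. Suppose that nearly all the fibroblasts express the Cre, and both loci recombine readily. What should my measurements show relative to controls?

Inducible Cre enters the nucleus only when enough ligand binds it, so recombination depends on drug exposure even when the Cre is well expressed and the loci are accessible. Usual tamoxifen regimens are roughly 20–100 mg/kg/day. Yours is 25 µg/kg/day, about a thousandfold lower, giving a 20 g mouse only 0.5 µg daily.

Could poor conversion to 4-hydroxytamoxifen be limiting too? Mice make this metabolite readily, and no plausible variation in metabolism compares with the shortfall in dose. A second course won't close that gap either. Check whether µg is a slip for mg, because at 25 mg/kg you would expect substantial loss of red reporter and floxed Hif1a transcript, with much weaker HIF-1α induction.

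At the dose written, expect your fibroblasts to look essentially like controls. They should remain red, with at most occasional green cells, contain similar amounts of Hif1a mRNA, and accumulate HIF-1α normally in dimethyloxalylglycine.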